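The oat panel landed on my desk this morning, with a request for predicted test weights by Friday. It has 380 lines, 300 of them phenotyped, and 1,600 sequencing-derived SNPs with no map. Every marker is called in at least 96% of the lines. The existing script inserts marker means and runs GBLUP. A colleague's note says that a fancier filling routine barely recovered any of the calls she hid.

Do I need to change anything? Poor recovery would be a bad reason to settle for means if half or more of the calls were absent. Then means would erase much of the relationship information, and I would compare imputers by cross-validated trait prediction, however low their R².

But no marker here is missing more than 4%, comfortably inside the roughly 20% up to which means generally suffice. Observed calls already establish the relationships. I'll keep the script, fill with means, run the routine cross-validation and predict the remaining 80 lines.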